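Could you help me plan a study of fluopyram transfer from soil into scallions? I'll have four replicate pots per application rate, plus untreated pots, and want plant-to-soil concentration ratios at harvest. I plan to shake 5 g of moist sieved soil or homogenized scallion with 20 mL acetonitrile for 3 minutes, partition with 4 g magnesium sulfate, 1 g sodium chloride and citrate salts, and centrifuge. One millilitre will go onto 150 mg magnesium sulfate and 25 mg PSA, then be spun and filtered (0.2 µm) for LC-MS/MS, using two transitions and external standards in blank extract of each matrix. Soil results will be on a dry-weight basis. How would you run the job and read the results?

My first question is whether the extraction gets the fluopyram out and keeps it, because standards made in blank extract correct for ion suppression but not for losses. Fluopyram is neutral and moderately lipophilic, with a log P near 3.3, so it should partition well into acetonitrile. It has no acidic group for PSA to retain, and adsorption to a filter from acetonitrile should be slight. Moist soil and watery scallion both suit this citrate-buffered method. Aged soil residues can extract less readily than fresh spikes, but I'd expect a modest shortfall, nowhere near the severalfold loss that would change the picture.

I also wonder about scallion sulfur compounds, which can suppress ionization. Matrix-matched standards and two transitions address that well, provided samples and standards contain the same proportion of matrix.

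I would run it as planned. I'd first spike both blank matrices at low and high levels and take them through filtration, looking for 70 to 120% recovery and relative standard deviations within 20%. One second extraction of an aged treated soil would check completeness. At harvest I'd collect paired plants and mixed root-zone soil from each pot, remove the roots, rinse off adhering soil, homogenize cold and dry a separate soil portion for moisture. Each batch would include untreated samples and a spike, with retention times and ion ratios checked.

With 5 g in 20 mL, an extract reading of 1 ng/mL corresponds to 4 µg/kg as weighed. I'd divide the soil result by its dry-matter fraction, calculate the plant-to-soil ratio for each pot, and summarize by rate, stating whether the plant basis is fresh or dry weight. Similar ratios across rates would indicate proportional uptake, while a trend would suggest concentration-dependent transfer. I would read these as sound harvest-time ratios for parent fluopyram in this soil.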